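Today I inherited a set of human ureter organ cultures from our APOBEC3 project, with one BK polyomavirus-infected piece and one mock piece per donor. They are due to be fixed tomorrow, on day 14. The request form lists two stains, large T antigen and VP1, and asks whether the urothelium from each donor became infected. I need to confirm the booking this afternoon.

Would another week help? It would if I were staining for APOBEC3, which in this tissue appears mainly around extruding cells at about three weeks. This form asks only whether infection took, however, and both viral proteins can already be widespread at two weeks. I will keep tomorrow's booking. I will fix each pair together, stain several levels for large T antigen and VP1 beside a known positive section, and report for each donor whether there is specific nuclear staining that the mock lacks.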